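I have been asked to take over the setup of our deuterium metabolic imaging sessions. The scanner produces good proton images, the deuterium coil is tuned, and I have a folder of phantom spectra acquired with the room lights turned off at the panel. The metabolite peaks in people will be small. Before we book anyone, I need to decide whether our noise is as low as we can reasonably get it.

Those spectra cannot tell me, because the panel may leave the lighting drivers powered. Toggling it would miss noise present both ways, and proton images probe another frequency. I need a reference with the lighting breaker off. I'll ask facilities to locate it, perhaps in the technical room, and confirm that I can switch it with safety systems unaffected. Then I'll repeat transmit-free phantom recordings at fixed settings with lights on, panel off and breaker off. The benefit varies by room, but unless panel off proves equally quiet, I'll isolate the circuit every session.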